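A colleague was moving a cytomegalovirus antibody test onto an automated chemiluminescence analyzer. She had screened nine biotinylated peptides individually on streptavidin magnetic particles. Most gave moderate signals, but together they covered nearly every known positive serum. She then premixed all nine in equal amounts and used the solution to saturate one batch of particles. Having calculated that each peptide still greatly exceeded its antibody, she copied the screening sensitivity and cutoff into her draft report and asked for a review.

That sensitivity must be measured again. On each particle, only about one neighbor in nine now matches, so antibodies probably bind by one arm and wash off, despite excess antigen. Expect signals below each serum's best peptide, and possibly twenty or more points of lost sensitivity with moderate peptides. Start from the strongest peptides, give each blend its own cutoff from negatives, and compare it with single-peptide particles on the same sera at matched specificity. Check even small blends, whose performance varies between labs. If losses are unacceptable, keep the peptides separate.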